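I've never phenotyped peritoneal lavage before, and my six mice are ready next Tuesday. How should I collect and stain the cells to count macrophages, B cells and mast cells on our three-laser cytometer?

1. Euthanise with CO2, peel back the skin and inject 5 ml cold PBS with 2 mM EDTA through the intact wall (27G).
2. Massage for 30 seconds, withdraw (23G) into polypropylene on ice, and record the volume and any blood.
3. Spin at 300 g for 5 minutes and count, expecting 2 to 4 million cells.
4. Fc block a million cells, then stain for 25 minutes on ice with CD45 BV510, CD11b PE-Cy7, F4/80 APC, CD19 BV421, c-Kit PE and FcεRIα FITC. Wash and add 7-AAD.
5. Collect 100,000 live CD45-positive singlets. Gate macrophages (F4/80-high, CD11b-high), B cells (CD19-positive, including CD11b-positive B-1 cells) and mast cells (c-Kit/FcεRIα double-positive, roughly 1 to 3%). Multiply frequencies by your counts.

Practise on a spare mouse, with single stains and FMOs, because macrophages are very autofluorescent.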